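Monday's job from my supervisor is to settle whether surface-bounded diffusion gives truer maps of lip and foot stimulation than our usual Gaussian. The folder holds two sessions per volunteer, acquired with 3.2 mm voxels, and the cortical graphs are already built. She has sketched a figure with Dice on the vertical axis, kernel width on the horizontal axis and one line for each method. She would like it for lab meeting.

The horizontal axis bothers me. At this resolution the cortical graph is nearly a sheet, so at any given width it pools fewer voxels than the Gaussian. Its line could sit higher simply because it changes the data less.

I need an axis that measures averaging. I'll simulate white noise with variance one, send many copies through each volunteer's processing, interpolation included, and invert the output variance voxel by voxel. The gray matter median gives me N. Alongside both methods at 3, 6, 9 and 12 mm, I'll add Gaussians tuned to each diffusion N. Since physiological noise is correlated, the real residual variances will tell me how close that match is.

Session two will supply the reference. Session one's Dice, correlation and absolute error go against N, with an unsmoothed point on every panel. Overlapping lines would mean I don't need anatomy to explain anything, while diffusion doing better at the same N would suggest the boundaries help. If the unsmoothed point tops both lines, my slide must say so, for these data only.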